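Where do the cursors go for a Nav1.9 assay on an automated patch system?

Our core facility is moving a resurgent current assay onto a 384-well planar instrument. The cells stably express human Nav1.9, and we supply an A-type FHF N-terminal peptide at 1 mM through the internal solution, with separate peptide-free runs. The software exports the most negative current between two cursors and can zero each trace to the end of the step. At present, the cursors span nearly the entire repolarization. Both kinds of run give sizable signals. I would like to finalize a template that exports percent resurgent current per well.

Put both cursors early in the repolarization, and turn off end-of-step zeroing. Nav1.9 resurgent current crests in about 2 ms. A different current, which requires no FHF, develops over tens of milliseconds and does not decay. Wide cursors can capture it and report resurgence in peptide-free wells. Zeroing to it creates the opposite error, because whatever grew after the early peak gets deducted from that peak.

Build the template in this order.

1. Program a −120 mV holding potential, a 20 ms pulse to +30 mV, and 100 ms repolarizations from +10 to −100 mV in 5 mV steps. Also record the transient current near −30 mV.
2. Overlay normalized sweeps from the two kinds of run. Look near −85 mV for a fast hump present only with peptide.
3. Place the first cursor where peptide-free tails have largely died away. You can try 4 ms, although that should sacrifice around 20% of the peak at −70 mV, so move earlier if possible. Place the second before the slow rise, and lock both positions.
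4. Export 100 × (largest leak-subtracted inward current between the cursors)/(that well's peak transient current).
5. Add a 1 s repolarization to verify that the hump disappears while the later current persists.
6. Export the final current in its own column. Compare its voltage dependence with activation(V) × availability(V) × (V − Erev), using the reversal potential and curves from the matching condition. Agreement supports window current as the explanation, although it does not prove the mechanism.

These timings apply to HEK293 cells at room temperature with a fluoride-based internal solution. Your instrument may run warmer or settle more slowly after a voltage step, so let your own overlays determine the final cursor positions.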